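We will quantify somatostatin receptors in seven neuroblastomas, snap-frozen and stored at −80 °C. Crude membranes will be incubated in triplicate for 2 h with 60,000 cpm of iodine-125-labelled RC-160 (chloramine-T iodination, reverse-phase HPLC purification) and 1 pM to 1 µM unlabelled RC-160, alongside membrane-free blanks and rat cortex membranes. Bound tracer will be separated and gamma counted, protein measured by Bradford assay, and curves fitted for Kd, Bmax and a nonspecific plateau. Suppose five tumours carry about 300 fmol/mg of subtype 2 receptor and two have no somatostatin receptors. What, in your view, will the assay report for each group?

Let's follow the peptide. It first meets chloramine-T, which iodinates its tyrosine but can also oxidise its tryptophans. Extensive damage would weaken binding, but brief labelling and HPLC should give mostly intact tracer, and rat cortex would expose a failed batch.

It then spends two hours among membranes whose receptors should have survived snap-freezing. Proteases are present, but its ring, D-amino acids and amidated end protect it, so substantial degradation is unlikely.

Being hydrophobic, it also sticks to lipid and plastic. Could that hide or mimic receptors? We have roughly 15 fmol of tracer and, assuming 50 µg of protein, 15 fmol of receptor. In 200 µl, with a Kd of 1 to 5 nM, we estimate roughly 900 to 4,000 specific cpm, with little tracer depletion. That should be measurable over a few thousand background counts. Lipid partitioning won't show nanomolar competition, and the blanks reveal displaceable binding to plastic or filters.

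We should therefore see displacement curves in the five positive tumours, with a Kd around the low nanomolar range and a Bmax of roughly 300 fmol/mg, perhaps somewhat lower because an agonist favours coupled receptors. The other two should give essentially flat nonspecific binding, reported as no detectable receptor and no meaningful Kd.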